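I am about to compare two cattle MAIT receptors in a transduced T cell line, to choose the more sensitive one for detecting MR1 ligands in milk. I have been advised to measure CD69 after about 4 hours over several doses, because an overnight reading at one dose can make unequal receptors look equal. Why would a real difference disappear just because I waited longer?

The reason is unsettled. CD69 might accumulate to a plateau, or only saturating doses might conceal the gap. The effect itself is established for a human MR1-reactive pair in a transduced line, where about a tenfold early difference can disappear overnight. For cattle receptors, I will treat a late match as unresolved. Reading early works under either explanation, so I will titrate duplicate plates for 4 and 20 hours, each with time-matched anti-CD3 to check general signalling. Where the curves separate below saturation, I will choose the receptor needing less ligand for equal CD69.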